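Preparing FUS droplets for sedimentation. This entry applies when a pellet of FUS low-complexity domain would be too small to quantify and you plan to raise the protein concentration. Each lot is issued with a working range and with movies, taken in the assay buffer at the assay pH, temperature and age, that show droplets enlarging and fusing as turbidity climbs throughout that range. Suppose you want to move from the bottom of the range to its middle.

1. Confirm that the target lies within the lot's range. Adding protein is a concern when nobody knows how the droplets respond to it. For example, His-tagged TDP-43 low-complexity domain dissolved from powder into weak phosphate gives smaller, nonfusing droplets at 100 μM than at 40 μM, and turns clearer at 200 μM. Your lot's movies already show growth and fusion over the concentrations you need, so no extra dilution series is required.
2. Prepare the stronger sample under the listed conditions, because those are the conditions the movies cover.
3. Read turbidity at the usual age. Within this range it rises along with droplet growth, so it is a sound routine check on the preparation.
4. Centrifuge as usual, remove the supernatant and quantify both fractions. Keep the timing the same for all tubes so that their pellets can be compared.
5. Record the new concentration with the results, and use the middle of the range for the remaining samples.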